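Why would a good binder ignore its target? Nanoparticles bearing a few ligands can stay mostly empty in a large excess of binding protein, probably because the ligands are lost among polymer chains of equal length. Shorten those chains and loading improves.

Similarly, cells rich in an HIV envelope protein can look almost bare when a sugar screens the spot that the antibody recognizes, although antibodies aimed elsewhere find it. In both cases, poor access imitates short supply.

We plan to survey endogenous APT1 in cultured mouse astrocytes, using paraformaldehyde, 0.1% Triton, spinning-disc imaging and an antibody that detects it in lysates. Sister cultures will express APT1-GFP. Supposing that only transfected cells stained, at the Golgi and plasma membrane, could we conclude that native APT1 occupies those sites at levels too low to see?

That inference equates no binding with little target, which fails whenever the site is screened. Here, crosslinked material may be the polymer or sugar, hiding a substantial pool elsewhere. As there is no defined coating to alter, the remedy to try is denaturation.

In human cells, this can turn undetectable endogenous APT1 into a chiefly mitochondrial signal, and the fusion's location appears to be imposed by its tag. Findings differ between labs, and astrocytes may differ too, so check before concluding anything:

1. Fix and quench control and APT1-knockdown cultures.
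2. Treat half of each with Triton. Give the rest 5% SDS in Tris-EDTA, pH 9.0, for 30 minutes, then 95°C for five.
3. Cool, wash three times, block overnight, and stain for APT1, TOM20 and GM130.
4. Choose the treatment whose signal is lost on knockdown, regardless of the GFP pattern.
5. Confirm any mitochondrial signal by blotting gradient-purified mitochondria, where APT1 should enrich with TOM20.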